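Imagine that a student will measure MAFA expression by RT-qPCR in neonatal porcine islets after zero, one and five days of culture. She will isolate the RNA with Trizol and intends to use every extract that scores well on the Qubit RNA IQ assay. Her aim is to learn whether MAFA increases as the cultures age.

Does a good score clear an extract?

No. IQ can pass severely degraded RNA from these islets, and days 0 and 1 should be presumed degraded until tested.

How could that mislead her?

Such extracts amplify poorly, on the limited evidence available, so damage could resemble low early MAFA expression.

What should she do?

She should check integrity on a Bioanalyzer before reverse transcription and compare only adequately and similarly intact groups. If both early days fail, she should collect day 3 as her starting point.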